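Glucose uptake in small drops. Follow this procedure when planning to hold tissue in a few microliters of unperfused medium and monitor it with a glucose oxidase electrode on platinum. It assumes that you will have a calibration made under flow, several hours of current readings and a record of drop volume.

Applying the flow calibration is customary, but it can overstate glucose because enzyme-generated peroxide accumulates in standing drops.

1. Always include enzyme-free electrodes and tissue-free drops, since some setups suffer little interference.
2. Multiply background-subtracted current by present volume over initial volume to remove evaporation drift.
3. If peroxide is substantial, try fitting two exponential decays to separate its clearance from glucose depletion. If the faster one represents depletion, its rate covers both tissue and enzyme consumption.
4. Assay harvested tissue drops to test that reading, and give the assay precedence.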